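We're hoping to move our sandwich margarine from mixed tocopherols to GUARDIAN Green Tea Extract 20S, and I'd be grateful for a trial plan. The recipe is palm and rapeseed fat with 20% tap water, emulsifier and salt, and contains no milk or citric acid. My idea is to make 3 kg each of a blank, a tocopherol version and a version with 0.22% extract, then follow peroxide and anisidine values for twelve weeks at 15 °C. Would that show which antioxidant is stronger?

Your batches need to be matched for pH first. At this dose, in this kind of margarine, that extract lowers the water phase from nearly pH 8 to a little above 4. You would never predict it from catechins, whose first pKa is around 8–9. As drafted, your trial changes acidity and antioxidant together. Acid stabilizes catechins and generally increases iron and copper solubility, though how much it contributes to the extract's protection is unsettled.

1. Read the specification for your lot, including any declared acids. The rest of this plan works whether the acid is native or added.

2. Work out the concentration in the water. Each batch has 6.6 g of extract and 0.6 L of water, which gives 11 g/L.

3. Calibrate a glass electrode at pH 4.01 and 7. Measure your tap water with and without 11 g/L of extract. Expect a large drop, with the exact value depending on your water's alkalinity, and plan around the value you get.

4. Keep the ordinary blank and the tea batch. Make a second blank and the tocopherol batch with their water adjusted to the tea solution's pH. Dilute hydrochloric acid suits these test batches, since citric acid would also introduce a metal chelator.

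5. Fill a 0.25 L beaker with each finished margarine and heat them all at 80 °C for two hours. Pipette off the separated water, cool it to room temperature and record its pH. Expect the ordinary blank to read high and the other three to lie close together. Correct the acid dose in any adjusted batch that misses.

6. Store and sample all four as you proposed.

The gap between the two blanks will show what acidification does by itself. Choose the stronger antioxidant by comparing the tea and acidified tocopherol batches, each against the acidified blank.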